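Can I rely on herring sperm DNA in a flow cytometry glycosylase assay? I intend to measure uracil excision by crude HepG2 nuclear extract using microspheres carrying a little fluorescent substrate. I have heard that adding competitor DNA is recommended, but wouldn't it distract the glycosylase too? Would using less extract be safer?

Without competitor, this extract barely cleaves immobilized substrate at low loads and does worse at high ones, although purified enzyme works well. In coated wells, 1 µg/ml herring sperm DNA is a dependable fix: measured activity rises greatly, scales with extract to at least 4 µg, and purified glycosylase is uninhibited.

Microspheres could shift those numbers, so compare a few loads with and without it, including purified standards and lesion-free beads. If specific cleavage improves and the standards hold steady, use it everywhere and work within your proportional range.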